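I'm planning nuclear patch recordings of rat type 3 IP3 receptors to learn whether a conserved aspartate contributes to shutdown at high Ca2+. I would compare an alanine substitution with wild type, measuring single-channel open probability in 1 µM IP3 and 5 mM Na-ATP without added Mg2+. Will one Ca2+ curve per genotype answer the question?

Record two per genotype. In human IP3R1 CD-site mutants in DT40 nuclei, 5 mM Na-ATP can make weakened inhibition look normal, and tenfold more IP3 fails to expose the double mutant. This is not established for your subtype, so check before accepting a negative.

Use 100 µM Na-ATP with 1 µM IP3 for the main curve and 5 mM for the second. Take measured free Ca2+ from activating levels to well past 10 µM. At matched ATP, call inhibition weakened if the mutant activates and peaks normally but stays more active where wild type declines.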